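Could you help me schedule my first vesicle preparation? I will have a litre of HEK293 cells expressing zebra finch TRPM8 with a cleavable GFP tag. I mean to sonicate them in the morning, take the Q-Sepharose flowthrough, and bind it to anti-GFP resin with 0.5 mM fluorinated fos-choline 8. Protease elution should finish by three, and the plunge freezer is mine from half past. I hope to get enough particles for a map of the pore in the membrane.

Move your freezer slot later and reserve a chromatography system, because you need a size exclusion run after elution. Going directly from resin to grid leaves bird TRPM8 vesicles with weak signal against the noise. With the extra step they show far better contrast and are much better distributed. The gain is clear, although its cause has yet to be pinned down.

While the protease works, equilibrate a Superose 6 Increase 10/300 in your elution buffer, and set out your grids. Keep the sample chilled all afternoon.

At three, reduce the eluate to 0.5 ml with a 100 kDa regenerated-cellulose concentrator. Give it 2 minutes at 10,000g and 4 °C, then inject only the supernatant. Start collecting early, since your vesicles will come out in the void, usually around 8.5–9 ml. Combine those fractions and take them down to roughly 30 µl in a 0.5 ml, 100 kDa device.

Do not leave that sample for the next morning. Carry it to the freezer on ice and plunge your grids straight away.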